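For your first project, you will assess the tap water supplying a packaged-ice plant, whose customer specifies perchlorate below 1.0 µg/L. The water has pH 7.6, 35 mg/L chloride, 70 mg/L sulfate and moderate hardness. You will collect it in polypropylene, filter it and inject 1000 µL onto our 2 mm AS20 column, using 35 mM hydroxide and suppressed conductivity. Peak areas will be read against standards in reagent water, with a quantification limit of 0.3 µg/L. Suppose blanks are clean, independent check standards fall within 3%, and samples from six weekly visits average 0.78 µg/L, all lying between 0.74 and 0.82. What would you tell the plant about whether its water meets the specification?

We have a mean 22% below the limit and a highest result 18% below it. The readings are well above the quantification limit, and their spread is small. Perchlorate is stable in polypropylene and is not appreciably lost on ordinary filters. Contamination or a coeluting compound would generally push the result upward, so neither threatens a pass. What matters is whether we could be reading low.

Calibration in reagent water works if perchlorate gives the same integrated area in the sample. This is ordinary tap water, which sounds reassuring, but the column responds to the amount loaded. As I recall it, the conventional 1000 µL injection was established on a 4 mm column. Our 2 mm column has a quarter of the cross-section, so the load is equivalent to injecting water with 140 mg/L chloride and 280 mg/L sulfate in that format. We are applying about 2.5 microequivalents of those ions, plus bicarbonate, against roughly eight picomoles of perchlorate.

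That need not grossly overload the column, and perchlorate is strongly retained. Still, the matrix can broaden its very small peak and leave it on a sloping tail, where integration loses area, although laboratories' results on this loss are mixed. We cannot calculate the loss, and it would not need to be dramatic. At 78% recovery our mean is really 1.0 µg/L, and at 82% the highest sample reaches the limit. Clean blanks and check standards do not test recovery in this water, and six similar samples would all share the same bias.

We should tell the plant that the readings are below 1.0 µg/L, but that compliance is not yet established because a modest low bias could hide an exceedance. Before signing off, we should run standard additions on its water, at about 0.5 and 1.0 µg/L under identical conditions. If the corrected results, with their uncertainty, stay below the limit, we can report that it meets the specification.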